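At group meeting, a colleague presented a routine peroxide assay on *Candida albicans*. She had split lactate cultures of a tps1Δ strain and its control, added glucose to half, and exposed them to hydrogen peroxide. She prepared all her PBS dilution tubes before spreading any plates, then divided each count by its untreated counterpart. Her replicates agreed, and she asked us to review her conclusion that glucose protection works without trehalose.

That conclusion could mistake better survival in the dilution tube for peroxide resistance. This mutant dies in PBS, probably from hypoosmotic shock. Dividing by untreated counts removes the loss only if treatment leaves it unchanged, and consistent replicates can share one bias. She should compare recovery from PBS and 1 M sorbitol against medium across strains and treatments, then repeat using sorbitol if it passes, prototrophs and gentler mutant doses. The mutant's protection may vanish or reverse, although changing three things together would not establish that PBS alone was responsible.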